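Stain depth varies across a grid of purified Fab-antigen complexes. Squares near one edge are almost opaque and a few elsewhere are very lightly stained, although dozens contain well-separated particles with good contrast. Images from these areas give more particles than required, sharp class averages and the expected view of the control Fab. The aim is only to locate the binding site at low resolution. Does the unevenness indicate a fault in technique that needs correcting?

No, this is normal for negative stain and nothing needs correcting. Stain depth varies with how the liquid drains and dries, often leaving a thick region near the blotting edge. That gradient is useful, because it makes it likely that some squares will have the right depth. With ample particles, sharp classes and a control that looks as expected, your grid has done its job.

I would carry on as follows:

1. Keep the images from well-stained squares, dropping any with obscured, flattened or incompletely embedded particles.
2. Check that the classes include several views, then reconstruct from an ab initio model or a heavily low-pass filtered reference of the antigen alone, so that any Fab density comes from your data.
3. Dock the antigen and a generic Fab, and report the binding region and approach angle. At roughly 20 Å, avoid assigning contact residues.

Store the grid dry and note the good squares in case you want tilted views later. You can make the next one exactly the same way.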